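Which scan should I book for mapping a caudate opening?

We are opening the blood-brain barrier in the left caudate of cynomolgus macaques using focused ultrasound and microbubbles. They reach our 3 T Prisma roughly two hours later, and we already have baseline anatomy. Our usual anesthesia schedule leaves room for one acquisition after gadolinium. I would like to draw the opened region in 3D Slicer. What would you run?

Spend that slot on T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo), with TR 700 ms and TE about 6.4 ms. Subtle leaks can disappear into MPRAGE's tissue contrast. FLASH gets you only partway, because its flatter background still contains bright vessels that resemble leaks. SPACE darkens flowing blood too, helping you draw just the gadolinium that entered tissue, although slow veins may persist.

Results vary among labs, so try it alongside gradient echo initially, and make sure that large vessels look dark and the right caudate lacks similar spots.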